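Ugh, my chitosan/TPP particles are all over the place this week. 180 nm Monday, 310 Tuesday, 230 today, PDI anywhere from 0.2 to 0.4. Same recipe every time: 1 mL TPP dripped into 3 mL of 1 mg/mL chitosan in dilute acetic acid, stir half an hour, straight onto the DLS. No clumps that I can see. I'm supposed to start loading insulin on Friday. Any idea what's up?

My first bet is inconsistent mixing during the TPP addition, with pH next. The particles form on contact, so stirring afterwards won't undo a poor start.

1. Hand dripping varies more than it feels. Use the same vial and bar at about 700 rpm, and add over two minutes, ideally by pump. Clamp the tip at a fixed height, say 3 cm above the liquid, since how far the drops fall can change how quickly they mix in.
2. Differences in pH change the charge balance. Make one chitosan stock, dissolve it overnight, adjust to pH 4.8–5.0 and filter at 0.45 µm. Make and filter the TPP fresh daily.
3. Your ratio may be close to aggregation, where small errors have big effects. Aim for about 5:1 chitosan to TPP by mass, or 0.6 mg/mL TPP at your volumes.

Start by reading one sample three times. If the readings disagree, suspect dust or ongoing aggregation. Then make three batches back to back from the same solutions, using your usual technique. Scatter points to mixing, while agreement points to solutions changing between days.

If the PDI stays above 0.3 with everything fixed, compare 4:1, 5:1 and 6:1. I'd want three blanks within about 10% of each other before loading. Keep Friday to a small pilot and recheck the pH after adding insulin, because the acid or base it's dissolved in can shift the size again.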